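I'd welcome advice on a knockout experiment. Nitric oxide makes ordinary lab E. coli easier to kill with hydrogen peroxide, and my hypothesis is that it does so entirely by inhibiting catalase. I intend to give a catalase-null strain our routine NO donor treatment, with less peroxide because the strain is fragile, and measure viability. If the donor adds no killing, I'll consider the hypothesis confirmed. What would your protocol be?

Mine would include a tenfold lower donor dose, because a negative result at your routine dose can't confirm the hypothesis. Catalase-null E. coli exposed to 0.2–0.75 mM H2O2 is sensitized by 0.06 mM DEA NONOate but not by 0.6 mM, the more effective dose in wild type. The low dose exposes a second pathway, which depends on blocked respiration and the flavin reductase Fre. There is no settled explanation for the high dose missing it.

1. Set the peroxide so that, on its own, it prevents the knockout from growing but doesn't kill it.

2. Measure viability with no donor, your routine dose and a tenth of that dose. Include matching cultures without peroxide, and replicate everything.

3. For a starting point, use a single addition of 0.5 mM H2O2 and 0.06–0.15 mM DEA NONOate for 45 minutes. That works for aerated, exponential K-12 katEG cultures at 37 °C in LB buffered to pH 8. Titrate against survival yourself, as pH and gas loss change the exposure. With another donor, steady delivery or low micromolar peroxide, the advantage of less NO isn't established, and your own dose comparison will have to tell you.

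4. Convert the counts to surviving fractions. A pair sensitizes if its fraction is smaller than the donor-only fraction multiplied by the peroxide-only fraction, with a gap larger than the scatter between repeats.

5. Test the mechanism by removing fre from the knockout. This eliminates most of the sensitization at the low dose.

If neither donor dose has an effect, extend the range of both agents and sample at more times. Should that also show nothing, report no detectable sensitization, without claiming that no other target exists. If the routine dose sensitizes, carry on with it. If the tenth alone sensitizes, regard the routine result as a false negative and do the remaining work at the lower dose.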